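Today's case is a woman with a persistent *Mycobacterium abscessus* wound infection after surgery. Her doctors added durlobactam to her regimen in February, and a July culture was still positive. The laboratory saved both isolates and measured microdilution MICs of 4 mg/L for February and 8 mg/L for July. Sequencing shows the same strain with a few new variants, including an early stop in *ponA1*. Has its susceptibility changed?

You should suspect that it has, and retest both isolates by agar dilution. One doubling in broth looks like noise, but losing PonA1 can produce just that, or no shift at all, while the agar MIC climbs more than sixteenfold. Yes, losing a drug's target can confer resistance. Repeating the broth test will not settle this.

Take 48-well plates of 7H10 agar, with twofold drug steps from 1 to at least 128 mg/L and untreated wells. Set both isolates and the type strain to OD600 0.05, spot 15 µL, and wait five days at 37 °C. Validate your temperature and reading rules first. Find the lowest concentration where nothing visibly grows, expecting about 8 for the type strain. Now divide July by February. Fourfold or more, confirmed in a separate experiment, meets our working definition of reduced susceptibility.

Meanwhile, tell her doctors that broth cannot exclude resistance and that PonA1 loss makes laboratory strains highly resistant on agar. That knowledge comes from a single background, which is why you test her pair. Nobody yet knows what it means for her outcome.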